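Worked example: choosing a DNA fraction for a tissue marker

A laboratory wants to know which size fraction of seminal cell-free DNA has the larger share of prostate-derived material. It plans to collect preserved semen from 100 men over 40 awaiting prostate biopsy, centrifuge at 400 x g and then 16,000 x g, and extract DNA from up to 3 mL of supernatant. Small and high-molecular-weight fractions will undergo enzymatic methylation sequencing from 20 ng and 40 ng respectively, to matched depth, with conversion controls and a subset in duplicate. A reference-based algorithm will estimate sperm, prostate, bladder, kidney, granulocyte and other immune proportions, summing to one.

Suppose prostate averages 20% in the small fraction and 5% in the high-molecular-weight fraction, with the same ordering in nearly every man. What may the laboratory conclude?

Let's imagine we chose the small fraction and were wrong, although conversion and duplicates looked fine. We would look at the deconvolution, which those controls cannot validate. Because the proportions sum to one, abundant granulocyte DNA could make sperm or prostate DNA look depleted without changing its amount. But we are asking about share, and dilution by other DNA really does lower the share, so our comparison survives.

We might also suspect tissues missing from the reference, such as seminal vesicle and epididymis, whose DNA must be assigned somewhere. To erase our difference, false assignment to prostate would have to add 15 percentage points more in the small fraction than in the large one, or at least three quarters of its prostate signal. Some misassignment is plausible, but those tissues have a different developmental origin from prostate, and such a large, selective error is unlikely.

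So we can conclude that the small fraction has the larger prostate-derived share in men like these, by an estimated 20% against 5%, or about fourfold, and is the one to choose for enrichment. That does not establish that it holds more prostate DNA in total, or that it detects cancer better.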